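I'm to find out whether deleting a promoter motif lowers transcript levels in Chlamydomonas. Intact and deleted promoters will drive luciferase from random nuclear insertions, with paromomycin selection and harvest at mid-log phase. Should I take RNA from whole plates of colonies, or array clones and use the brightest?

Whole plates would average over insertion sites, but I wouldn't know how many members contribute. When a mixture is mostly silent, background can dominate its reading and pull ratios toward one. My silent members would be resistant colonies that don't express luciferase, and they could make an important motif look dispensable.

Expressers range from under 5% to about 80% of colonies. When they're scarce, pooled RT-qPCR can miss differences that luciferase shows, probably from dilution. That comes from a single study, and labs' experiences differ, so I'll count before choosing.

I'll assay 160 random clones per promoter against the parent, correcting for chlorophyll. If few express, I'll expand and retest the best five of each, then pool equal cell numbers for DNase-treated RNA. I'll label the ratio as a comparison of top expressers, and report the fraction expressing and whole-plate activity separately.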